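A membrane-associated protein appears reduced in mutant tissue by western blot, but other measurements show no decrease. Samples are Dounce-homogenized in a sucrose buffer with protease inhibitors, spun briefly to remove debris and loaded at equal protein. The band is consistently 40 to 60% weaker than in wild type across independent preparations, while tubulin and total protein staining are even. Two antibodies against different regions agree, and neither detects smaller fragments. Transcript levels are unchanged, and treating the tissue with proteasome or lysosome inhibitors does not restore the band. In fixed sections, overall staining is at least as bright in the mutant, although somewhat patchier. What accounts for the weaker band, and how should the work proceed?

The missing protein is most likely being discarded in the debris pellet. Detergent-free homogenization leaves aggregates, cytoskeleton-bound material and large membrane sheets able to sediment even in a brief, slow spin. A shift into such a pool would explain the bright, patchy staining, normal transcript and lack of inhibitor rescue, and would recur in every preparation without disturbing the loading controls.

1. Save the unspun homogenate, supernatant and pellet from at least three samples per genotype. Homogenize comparably, since unbroken tissue also sediments, and record the g-force. Resuspend each pellet to its supernatant's volume, solubilize everything in 2% SDS and sonicate. Load equal tissue equivalents, since equal protein would distort the proportions. Pellet plus supernatant should approximate the input. Equal totals with a larger share in the mutant pellet confirm redistribution.
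2. If the total remains low, suspect SDS-resistant aggregates or aggregation during boiling. Compare 37°C for 30 minutes with your usual heating, transfer the stacking gel too, and try 8 M urea with SDS and DTT at room temperature.
3. If the pellet is enriched, extract it sequentially with high salt, 1% Triton X-100 and SDS with urea. Salt release suggests peripheral binding, while Triton resistance suggests aggregates, cytoskeleton or ordered membranes. Costaining for ubiquitin, p62 and compartment markers helps distinguish these.
4. If nothing recovers the signal, measure unspun tissue by targeted mass spectrometry, since clustering can make staining look deceptively bright.

Until the fractions are accounted for, describe the result as reduced recovery in the supernatant. Altered solubility or localization may be the real phenotype.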